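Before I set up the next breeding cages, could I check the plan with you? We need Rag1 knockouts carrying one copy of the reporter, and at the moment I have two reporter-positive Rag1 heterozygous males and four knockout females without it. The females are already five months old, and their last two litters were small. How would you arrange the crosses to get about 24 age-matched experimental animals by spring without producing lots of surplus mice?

I'd use two generations, breeding the older females now to make your next breeders. Assuming the males carry one reporter copy unlinked to Rag1, only a quarter of their pups will qualify, so a direct cross would take about 96 pups, too many to expect from four fading females at once.

- Set up two trios now, each with one male and two females. Keep reporter-positive knockout sons and reporter-negative knockout daughters, each about one pup in eight, so you may need second litters.
- At seven to eight weeks, cross those sons to about ten young reporter-negative knockout females. You'll probably need to buy some on the same background, which is also your fallback if there are no pregnancies within a month.
- Start all these matings in the same week, adding male bedding three days beforehand to help synchronize estrus. Eight litters of six should give about 24 single-copy knockouts, with reporter-negative littermates as controls. Double this if you need one sex.

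Allow about five to six months to reach eight-week-old experimental mice. If spring is closer than that, cross your present males to 16 to 18 young knockout females, adding males or accepting a wider age range. That takes about three months but produces roughly 72 surplus pups.

Genotype before weaning, and check whether your reporter assay distinguishes one copy from two.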